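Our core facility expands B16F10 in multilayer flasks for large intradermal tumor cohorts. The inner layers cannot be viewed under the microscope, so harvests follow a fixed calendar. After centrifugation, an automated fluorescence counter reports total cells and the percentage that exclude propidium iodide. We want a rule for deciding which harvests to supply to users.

Passing harvests on percent viability wrongly assumes that all living cells establish tumors equally well. Write the effective dose as N × v × f, for cell number, viable fraction, and relative tumor-forming ability. The counter measures only N and v. Crowding lowers f while v stays high, but it also darkens cells, making color an indirect warning about f.

It follows that you should supply viable, gray-to-white harvests and replace black ones from frozen stock. Keep every passage below 80% confluence, judged from a matched single-layer flask. The relationship is only qualitative, so check it against users' tumor measurements.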